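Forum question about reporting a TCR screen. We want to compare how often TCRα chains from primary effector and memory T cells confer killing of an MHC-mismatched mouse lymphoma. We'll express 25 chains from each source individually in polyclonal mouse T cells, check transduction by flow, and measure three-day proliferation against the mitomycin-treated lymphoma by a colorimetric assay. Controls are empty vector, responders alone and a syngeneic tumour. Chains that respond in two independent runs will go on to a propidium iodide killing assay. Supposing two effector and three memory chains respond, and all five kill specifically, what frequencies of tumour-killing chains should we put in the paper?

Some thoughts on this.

The tempting figures are 2/25 and 3/25, or 8% and 12%, but I need to see what happens to a chain before it gets counted. Each introduced α chain pairs with many endogenous β chains, so only some transduced cells may recognise the lymphoma. Flow should catch failed transduction, although it won't tell me how many useful pairs formed. Ordinary alloreactivity could produce false hits, but empty vector measures that, and the syngeneic tumour checks specificity. I am comfortable with the five positives.

The other 45 concern me because they never reach the killing assay. To get there, a chain must raise a bulk metabolic signal above an existing allogeneic response, twice. The T cells have presumably already been activated for transduction, which can raise the background further. More importantly, killing and proliferation have different requirements. A primed cytotoxic cell can kill after brief, weak stimulation, whereas division needs sustained signalling and cytokine support. Strongly stimulated cells may also die on restimulation, and rapid killers remove their own stimulators, whose residual metabolism contributes to the colour. A good killing chain could therefore score as flat.

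Does five out of five reassure me? It shows that proliferating hits tend to kill, but says nothing about killers among the rejects. Nor can I assume equal losses from both sources, since effector and memory receptors may differ in avidity or dependence on their original β partner.

I think missed killers are a substantial risk, though I can't estimate how many. I would run all 50 chains through the killing assay, against empty vector and the syngeneic target, and publish those frequencies. With the present data, I would report only that at least 8% of effector and 12% of memory chains conferred killing, stating that just the five proliferation hits were tested. A difference of one chain gives no evidence that the sources differ.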